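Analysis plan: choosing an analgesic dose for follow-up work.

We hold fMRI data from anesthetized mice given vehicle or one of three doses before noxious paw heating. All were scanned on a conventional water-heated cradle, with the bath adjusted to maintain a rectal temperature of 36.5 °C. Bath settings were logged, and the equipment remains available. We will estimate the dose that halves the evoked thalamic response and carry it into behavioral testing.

**Establish the baseline first.** Rectal records cannot show that the paw was the only noxious input. Heating solely from below can drive ventral skin to 44–47 °C while dorsal skin remains near 35 °C. Our estimate could therefore reflect drug action on both the stimulus and sustained background heat.

**Reconstruct the exposure.** Using the original cradle, coil and range of bath settings, we will stabilize mice in the bore. Fiber-optic probes calibrated at field will record contact temperatures over the pipes, at mid-trunk and at the front, plus back, scalp, air and stimulated paw. Sites will not be averaged.

**Apply a decision rule.** If contact stays at or below about 39 °C, we will fit the dose–response curve as intended. Otherwise, the dose will be provisional until confirmed on a grid in a heated enclosure near 36 °C, with core, back and belly within about 0.5 °C of target.

**Report the limits.** Should reconstruction fail, we will declare skin temperature unmeasured and ventral hot spots of 40–47 °C plausible, probably toward the upper end. We will apply no numerical correction, because their effect on BOLD is unknown.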